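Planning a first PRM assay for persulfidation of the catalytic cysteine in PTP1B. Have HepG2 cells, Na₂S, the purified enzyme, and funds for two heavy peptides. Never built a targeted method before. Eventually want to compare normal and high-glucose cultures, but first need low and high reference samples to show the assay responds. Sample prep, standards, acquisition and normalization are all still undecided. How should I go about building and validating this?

Start with purified PTP1B and the tryptic peptide containing Cys215. Use reduced, desalted enzyme as the low reference. For the high, try equimolar to tenfold peroxide, then 100 to 500 µM fresh Na₂S, since sulfide needs an oxidized cysteine. Alkylate immediately with iodoacetamide and digest without reductant.

Confirm the persulfide adduct, 32 Da above the ordinary alkylated peptide, before ordering standards. Buy heavy versions of both, or, if the persulfide adduct proves impractical, the alkylated form and a cysteine-free PTP1B peptide.

In Skyline, choose four to six fragments, starting at 30,000 resolution with ten points per peak. Normalize to the heavy standards and total PTP1B.

Check linearity and triplicate CVs below 20% using reference mixtures in HepG2 digest. Then test cells, expecting to need immunoprecipitation. For their high reference, try polysulfide (200 µM Na₂S₄, 30 minutes), since a brief Na₂S pulse may leave even a working assay flat. Sulfide responses vary between labs, so pilot both against vehicle before comparing glucose conditions.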